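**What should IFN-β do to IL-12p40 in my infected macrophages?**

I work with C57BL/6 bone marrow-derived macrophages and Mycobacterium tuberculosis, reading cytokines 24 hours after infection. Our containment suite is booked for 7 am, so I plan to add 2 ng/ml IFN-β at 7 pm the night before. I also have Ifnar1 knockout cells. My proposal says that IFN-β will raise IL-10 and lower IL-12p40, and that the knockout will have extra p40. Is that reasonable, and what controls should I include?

**Best answer:** Both p40 predictions probably point the wrong way. Pretreatment, addition at infection and receptor deletion each need their own prediction.

Your reasoning fits IFN-β given 0–2 hours before the bacteria. With simultaneous addition, expect to lose roughly two thirds of the p40, largely through IL-10, and some TNF-α too. With an 8–12 hour lead like yours, expect more p40 and a smaller gain in TNF-α, although IL-10 still increases. Early exposure may prime the cells, but that mechanism is unproven.

Here is how to test it.

1. Make lead time the main variable. Dose separate wells at 7 pm, 11 pm, 3 am, 5 am and 7 am. Infect everything at 7 am and collect everything the following morning.
2. Apply one washout rule to all wells, or you will confuse early exposure with how long the cytokine stays present.
3. At each lead, calculate p40 with IFN-β divided by p40 in matched, untreated infected wells. Use independent experiments to estimate the ratios and the lead at which they pass through one.
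4. Read IL-10, TNF-α and IL-1β from the same supernatants. Expect IL-1β suppression to fade at 12 hours without turning into enhancement. Your 7 am addition must lower p40 in that experiment before you call the overnight effect a reversal.
5. Run each schedule with and without IL-10 signaling. Compare proportional changes, since removing IL-10 lifts p40 even without added interferon.
6. Compare infected knockout and wild-type cells separately. Unless you add IFN-γ, expect the knockout to release less p40, TNF-α and IL-10, and more IL-1β.

Keep the proposal's claims modest. Pretreatment yields very little bioactive IL-12p70, whose robust production here needs IFN-γ plus loss of type I IFN or IL-10 signaling. Support for the reversal is also thin, so repeat the series if you change dose, strain or cell type, and do not infer protection in mice.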